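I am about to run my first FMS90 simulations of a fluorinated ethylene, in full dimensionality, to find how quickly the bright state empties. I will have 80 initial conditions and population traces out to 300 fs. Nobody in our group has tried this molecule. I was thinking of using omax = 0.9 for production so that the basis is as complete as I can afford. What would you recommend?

Start at 0.6 instead. Raising omax lets a back-propagated child resemble existing functions more closely, but it also demands greater overlap with the parent at the spawning point. In a two-dimensional butatriene cation model, 0.9 loses useful spawns through the parent test and 0.1 loses them through the redundancy test, and both slow the decay. Whether extremes do this in full-dimensional molecules is unsettled, but avoiding them costs little.

For a more complete basis, hold poptospawn at 0.01 or lower and reduce csthresh until your traces stop shifting. That choice can outweigh omax.

Because your molecule is new, also run a subset of identical initial conditions at omax values of 0.4 and 0.6. Compare the populations and count accepted and rejected spawns, as good norm and energy conservation will not expose missing ones.

If the populations match, use 0.6 for production. If they differ, confirm the difference with more initial conditions and identify which test is rejecting spawns. Then try a lower omax if it is the parent test, or a higher one if it is the redundancy test.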